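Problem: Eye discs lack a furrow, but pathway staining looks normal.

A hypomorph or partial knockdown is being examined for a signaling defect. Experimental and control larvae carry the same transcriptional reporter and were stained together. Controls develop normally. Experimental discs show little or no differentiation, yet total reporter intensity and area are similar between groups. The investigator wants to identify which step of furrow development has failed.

Every affected disc carries both a partial loss of function and a reporter. The controls show only that healthy tissue tolerates the reporter. In compromised tissue, dpp-lacZ can convert a poorly advancing furrow into an absent one, even while its total signal looks normal. It is not known how widely other reporters do this.

To check, collect control and affected animals, each with and without the reporter, at a single temperature. Use siblings if possible, and keep any driver in all four groups. Using Elav and morphology, measure how many discs have a furrow, the size of the eye field, and the proportion that has differentiated.

If the defect differs with the reporter, regard that chromosome as a modifier. Describe the phenotype from animals without it, where posterior medial photoreceptors indicate successful initiation. Read Dpp activity in those animals with phospho-Mad, and turn to Wingless if it is unchanged.

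If the defect is equal and moderate, the reporter is acceptable under these conditions. If both groups fail completely, weaken the perturbation and repeat, because enhancement would be invisible.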